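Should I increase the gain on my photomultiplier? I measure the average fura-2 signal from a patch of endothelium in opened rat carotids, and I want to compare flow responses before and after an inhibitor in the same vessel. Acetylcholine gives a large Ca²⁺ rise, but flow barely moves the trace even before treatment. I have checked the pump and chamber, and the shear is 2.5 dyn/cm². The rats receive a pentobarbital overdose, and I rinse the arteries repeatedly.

Look at the pentobarbital bottle before touching the gain. Certain formulations leave the endothelium almost unresponsive to flow, whatever detector you use. Pentoject does this and Euthatal does not, though the evidence is limited to one laboratory. Rinsing fails to fix it, acetylcholine fails to reveal it, and a paired design cannot help when suppression precedes the baseline.

Kill a few rats with CO₂ under your approved protocol and record agonist-free flow at unchanged settings. If the signal returns, stay with CO₂. Use a barbiturate only after showing that the specific product gives an equivalent flow response.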